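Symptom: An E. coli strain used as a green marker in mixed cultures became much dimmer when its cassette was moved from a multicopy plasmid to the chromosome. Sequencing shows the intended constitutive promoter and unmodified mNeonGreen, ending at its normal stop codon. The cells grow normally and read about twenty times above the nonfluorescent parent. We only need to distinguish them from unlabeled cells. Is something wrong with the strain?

The dimming is expected from having fewer gene copies. Excessive breakdown becomes a concern when a reporter carries an ssrA degradation tag: AAV can perform well on plasmids yet abolish single-copy fluorescence, making ASV the better first choice, particularly for mNeonGreen. This protein has no tag, so that explanation does not apply. Use the strain as it is. Labs see varying results with single-copy reporters, tagged or otherwise, so run pure labeled and unlabeled cultures under your assay conditions, confirm that they separate, and set the threshold between them.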